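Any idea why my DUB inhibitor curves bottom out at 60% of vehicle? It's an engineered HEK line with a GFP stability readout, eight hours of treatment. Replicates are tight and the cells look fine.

My best bet is that eight hours is too short to clear the GFP already there. Even with the DUB fully inhibited, the reporter only falls as fast as it is degraded, and a half-life of about 11 hours would leave 60% with no new synthesis at all. Run a saturating dose for 4, 8, 16 and 24 hours with matched vehicle controls. If the floor keeps dropping, just read later.

The next possibility is that 60% is the real bottom of your assay. Autofluorescence, cleaved GFP and reporter that survives without the DUB all contribute signal the inhibitor can't remove. Subtract the parental cell signal, then compare with a catalytically dead DUB, or a knockdown if the enzyme is endogenous. If that also sits near 60%, your inhibition is essentially complete, and you should normalize to that control. An anti-GFP blot will reveal free GFP, which calls for changing the linker or removing an internal start codon.

Incomplete inhibition comes third, and is worth pursuing if the genetic control sits well below the drug plateau even at 24 hours. Solubility can cap exposure, and an overexpressed DUB can protect the reporter with little residual activity. Look for precipitate at the top doses and try a structurally unrelated inhibitor. A deeper floor points to the first compound, while the same floor makes lowering DUB expression the better move.

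You can sort out most of this on one plate by running the time course with parental cells and the genetic control. Include inhibitor plus 50 µg/mL cycloheximide through eight hours. If the corrected signal still stays near 60%, the existing GFP is clearing slowly, whereas a much larger drop means synthesis is replenishing it. On a plate reader, use phenol red-free medium to cut background.

With tight replicates and a clear plateau, the curves can already rank compounds. Let the bottom float in the fit and report relative IC50 alongside maximal effect.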